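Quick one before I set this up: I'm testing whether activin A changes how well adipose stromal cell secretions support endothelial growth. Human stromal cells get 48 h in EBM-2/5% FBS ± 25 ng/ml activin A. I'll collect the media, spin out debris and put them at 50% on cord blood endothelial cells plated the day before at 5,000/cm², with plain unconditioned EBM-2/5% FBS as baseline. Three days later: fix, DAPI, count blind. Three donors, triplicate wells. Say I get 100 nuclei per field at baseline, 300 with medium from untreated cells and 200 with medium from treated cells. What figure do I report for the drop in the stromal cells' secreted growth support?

The support you are measuring is the gain over baseline, which falls from 200 to 100 nuclei per field. The difficulty is deciding what caused that fall.

Follow the activin A. Some will be taken up by the stromal cells or bound by follistatin, but the spin removes none of what remains in solution. Your endothelial cells could therefore receive up to 12.5 ng/ml, roughly 0.5 nM, in the treated arm only. Even a fraction of that can signal, and activin A can inhibit endothelial proliferation directly. It need only cut the final count by a third, about 0.6 of a doubling over three days, to explain your whole result. That is plausible, and your plain baseline cannot reveal it.

You can report 50% less growth above baseline with the treated medium (33% fewer nuclei), but you can't yet call that a drop in secreted support. Add arms in which untreated conditioned medium and baseline medium are spiked with activin A to 12.5 ng/ml final. Also compare both conditioned media with a neutralising antibody added after collection, checking that it blocks the spike. If the spike does nothing and the gap survives neutralisation, 50% stands. Otherwise, calculate the drop from the neutralised arms and their matching baseline, noting that the antibody also blocks any activin A the stromal cells made.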